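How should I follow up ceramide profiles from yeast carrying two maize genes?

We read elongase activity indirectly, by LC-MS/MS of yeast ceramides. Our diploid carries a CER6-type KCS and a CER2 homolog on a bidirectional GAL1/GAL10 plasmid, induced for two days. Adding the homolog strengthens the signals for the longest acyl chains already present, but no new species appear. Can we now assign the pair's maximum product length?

Most people would inject more extract first, but extra sensitivity cannot find chains the cells never made. Galactose induction can leave a maize pair one two-carbon cycle short, whatever the detector. Reclone both genes behind constitutive GPD promoters and grow a wild-type diploid for 72 hours in selective glucose, with vector-only and single-gene controls. Look for longer chains exclusive to the pair. Check total fatty acids too, since ceramides may not incorporate every product. Any maximum remains tentative until it holds across expression regimes and in another diploid.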